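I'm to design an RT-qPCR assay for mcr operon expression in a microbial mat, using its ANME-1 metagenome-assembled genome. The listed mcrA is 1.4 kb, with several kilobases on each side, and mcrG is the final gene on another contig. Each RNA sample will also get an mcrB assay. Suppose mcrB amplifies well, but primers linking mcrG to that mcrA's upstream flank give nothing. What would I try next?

Degraded RNA is the obvious suspect, but good mcrB amplification would make that unlikely. What bothers me is that I'm choosing targets from an inventory compiled by one recognition rule. Anything in the wrong form for that rule looks absent. It happens with zebrafish sugar chains, where an enzyme used to detect terminal galactose fails if that sugar sits on another galactose.

Here the gene caller could have ignored a clipped mcrA after mcrG. I'd be priming at a separate locus, and might wrongly decide that mcrA isn't transcribed with its partners.

A lone 1.4 kb mcrA in ANME-1 may be a second, truncated gene, with the operon copy assembled only as an unlisted fragment. Before ordering more primers, I'll look for XerC/XerD-type integrases around the listed gene and search the raw DNA after mcrG against full-length McrA in every frame. If there's a remnant, I'll verify the junction with reads and place my amplicon across it.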